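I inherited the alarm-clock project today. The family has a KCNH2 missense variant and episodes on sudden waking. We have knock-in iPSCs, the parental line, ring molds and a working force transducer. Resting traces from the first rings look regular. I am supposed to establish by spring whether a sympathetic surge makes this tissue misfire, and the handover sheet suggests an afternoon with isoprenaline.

First I must give the rings sympathetic neurons that carry the variant. KCNH2 works in neurons too, so the trigger could be excessive firing. Isoprenaline skips that step and may even smooth the rhythm, leaving me falsely reassured.

I will set day-40 sympathetic organoids between the arms of four-week rings and allow six weeks for innervation. I need parental throughout, knock-in throughout, and parental muscle with knock-in neurons, which tells me whether the nerves suffice. Roughly a third may not respond, so I will cast spares and report failures.

At half-maximal calcium for contraction, I will take a baseline, add 100 nM atropine because some neurons are cholinergic, and deliver 30 µM nicotine with acquisition running. My readout is interbeat-interval standard deviation in the first 30 seconds, before the effect wanes. Acceleration alone can inflate that number, so I must read the traces.

If 1 µM propranolol fails to protect, I cannot dismiss the neurons. Few variants have been examined this way, so I will also run isoprenaline separately and try nicotine on neuron-free rings.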